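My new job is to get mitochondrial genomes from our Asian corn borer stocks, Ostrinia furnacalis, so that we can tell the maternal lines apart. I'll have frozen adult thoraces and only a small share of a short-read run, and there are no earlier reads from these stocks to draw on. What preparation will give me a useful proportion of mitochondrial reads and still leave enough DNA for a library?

I must keep the supernatant from the 6,000 × g spin and pellet it at 13,000 × g. My instinct would be to call the 6,000 × g pellet mitochondria, but in O. nubilalis thorax it is rich in nuclear DNA, and the later pellet's mitochondrial-to-nuclear ratio is hundreds of times greater. My moth is a close relative, so I'll start there. It may need different forces, which means saving every pellet.

The middle spin also takes away some mitochondrial DNA, and it isn't settled that it improves on a direct hard spin. I can build that comparison into my first prep, with all spins lasting 10 minutes at 4 °C.

1. I'll homogenize three thoraces in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8, and hold back a small aliquot.
2. I'll clear the remainder at 1,000 × g and divide the supernatant equally.
3. Half A will go at 6,000 × g, and its supernatant at 13,000 × g. Half B will go straight to 13,000 × g.
4. I'll extract the aliquot and the pellets from both halves, and measure the yields.
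5. I'll assay a mitochondrial gene and a single-copy nuclear gene in each by qPCR.

Taking ΔCt as nuclear Ct minus mitochondrial Ct, I get the enrichment from E = 2^(ΔCt of pellet − ΔCt of homogenate). A starting read fraction p should become about Ep/(1 − p + Ep), perhaps a bit less. I'll have to guess p for budgeting, but E alone will rank the pellets.

If A's final pellet has the better ratio and enough DNA for a library, I'll use that route for all the stocks. If it is cleaner but too scanty, I'll first try a gentler middle spin. If it is no cleaner than B's, I'll drop that spin and sequence the direct 13,000 × g pellets.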